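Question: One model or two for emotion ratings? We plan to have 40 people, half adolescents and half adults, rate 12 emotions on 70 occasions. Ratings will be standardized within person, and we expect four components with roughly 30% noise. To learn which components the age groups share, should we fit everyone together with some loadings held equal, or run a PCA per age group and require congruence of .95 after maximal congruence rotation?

Best answer: People will warn you that adolescents may use more of the rating scale, but standardizing within person removes differences in level and spread.

The choice turns on whether you judge sameness from two results obtained in isolation. Each carries its own sampling error, so the distance between them includes both errors on top of any true difference. Aligning them afterwards can't remove those errors, and may not untangle common patterns from distinctive ones.

Your adolescent and adult loadings would be just such a pair. A negative affect component that is identical at both ages could score .89, and you would be tempted to write about a developmental change that doesn't exist.

Fit everyone together. With data like yours, expect separate PCAs to miss .95 about half the time despite exact sharing, even with the rotation you propose. A miss therefore tells you little.

The model you want is common and cluster-specific simultaneous component analysis, with the age groups as clusters. Begin with all four components constrained to identical loadings, then free one, two, three and all four, noting explained variance each time. Divide the gain from each release by the gain from the next, and choose the model with the largest ratio. Plot the curve as well, since the ratio can't choose either extreme. If freeing one component helps a lot and freeing more barely helps, report the other three as shared.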